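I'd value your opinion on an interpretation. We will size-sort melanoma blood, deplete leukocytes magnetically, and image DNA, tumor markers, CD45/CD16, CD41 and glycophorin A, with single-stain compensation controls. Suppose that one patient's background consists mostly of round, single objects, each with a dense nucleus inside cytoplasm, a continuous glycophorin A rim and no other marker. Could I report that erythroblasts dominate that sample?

Spillover between channels is the obvious challenge, and your compensation controls address it.

A claim of mostly erythroblasts does make me pause, because leftovers often get that name by default. Any DNA-containing object that fails to stain can then inflate the count. After size sorting and depletion, bare nuclei can greatly outnumber erythroblasts, which is why otherwise unstained events need concanavalin A to identify them.

That mistake requires an identity assigned without positive evidence. Your objects would have cytoplasm and an erythroid surface protein all the way around it, and a stripped nucleus has neither. A nucleated cell positive for glycophorin A and negative for the other lineages meets the ordinary definition of an erythroblast, and individual patients can have many. Report them as erythroblasts, per milliliter of blood and as a share of background.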